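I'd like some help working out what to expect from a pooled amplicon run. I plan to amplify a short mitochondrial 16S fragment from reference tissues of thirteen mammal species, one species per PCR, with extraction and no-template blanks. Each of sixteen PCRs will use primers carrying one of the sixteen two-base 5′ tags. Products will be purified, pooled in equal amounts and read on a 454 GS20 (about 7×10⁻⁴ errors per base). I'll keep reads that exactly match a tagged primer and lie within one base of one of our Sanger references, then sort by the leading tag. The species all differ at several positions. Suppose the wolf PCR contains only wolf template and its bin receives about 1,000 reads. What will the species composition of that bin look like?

If the wolf bin ended up with many foreign reads despite clean blanks and a pure wolf PCR, the fault would have to lie in the tags or in a step after pooling. The sequence filter would miss it, because a misassigned read still matches a valid reference.

The first candidate is tag misreading. All sixteen two-base tags are in use, so any substitution creates another valid tag. However, the chance of an error in two bases is only about 2 × 7×10⁻⁴, or 0.14%. The wolf tag has six single-substitution neighbours, each sending it roughly 0.023% of its reads. With similar bin sizes, that gives about 1.4 foreign reads per 1,000. This is a rough estimate, since many 454 errors are insertions or deletions, which usually break the exact match to the tagged primer. Tags can differ in read yield, but the neighbours would need to average about seven times the wolf's yield to bring contamination to even 1%.

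The second candidate is tag exchange after pooling. The products are amplified separately and purified, and no bulk PCR of the pool is described, which removes the main opportunity for chimeras. Emulsion PCR amplifies molecules individually, and mixed beads tend to fail quality filtering. End repair can rewrite the 3′ end of a mismatched duplex, but the leading 5′ tag stays attached to its original strand. Exchange should therefore contribute little.

Finally, errors within the insert could change the apparent species. With references differing at several positions, this requires multiple specific errors in one read and is negligible.

The bin should be almost entirely wolf, roughly 99.5% or more. About 998 or 999 of the 1,000 reads is a reasonable central estimate, with zero to a few strays, mostly from species whose tags differ by one base. Sorting will be reliable for these references, and such isolated reads should not be taken as evidence of a mixed sample.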